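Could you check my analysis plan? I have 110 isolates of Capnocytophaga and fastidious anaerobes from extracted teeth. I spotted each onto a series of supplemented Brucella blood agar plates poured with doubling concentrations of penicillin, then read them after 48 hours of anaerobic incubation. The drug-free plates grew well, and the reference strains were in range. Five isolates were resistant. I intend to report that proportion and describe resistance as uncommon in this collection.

The usual approach is to report the resistant fraction with a confidence interval, which can understate penicillin resistance in these organisms when the MICs come from gradient strips. Strips tend to read low, so their susceptible results need confirming by agar dilution. Your plates had the drug poured into them, which means every isolate has already been tested by that reference method, with satisfactory controls. Go ahead as planned. Report five of 110, or 4.5%, with a binomial confidence interval, state the method and breakpoint, and describe resistance as uncommon in this collection.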